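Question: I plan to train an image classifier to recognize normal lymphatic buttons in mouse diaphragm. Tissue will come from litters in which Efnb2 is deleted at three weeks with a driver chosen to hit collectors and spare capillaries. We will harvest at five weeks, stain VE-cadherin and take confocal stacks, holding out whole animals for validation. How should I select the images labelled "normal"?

Best answer: Most people would warn you about overfitting, but your held-out animals should expose that.

I'd look at where your candidate normal tissue sends its fluid. Being genetically untouched is no guarantee of health when a structure discharges into something damaged, because the consequences can reach back upstream.

In your mutants, the spared capillaries feed targeted collectors. Label them normal and you may teach the classifier to accept disrupted buttons. Validation images labelled by the same rule would hide the mistake.

In the juvenile ear, two weeks of collector Efnb2 loss suffices to disorganize buttons in untargeted capillaries, with nothing else done to the animal. Poor lymph transport is probably why. Whether the diaphragm follows suit needs checking.

Take every normal training image from tamoxifen-treated, Cre-negative littermates, choosing capillaries by blind ends and network position. Keep mutant capillaries as a separate test group, confirm by reporter that they are unrecombined, and compare their button length, spacing and orientation with controls, mouse by mouse. If you later apply the classifier to pan-lymphatic knockouts, report flagged capillaries as abnormal without calling the defect cell-autonomous.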